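Seeing little response to doxycycline in HGrC1 cells, I might hastily decide that my inducible vector was dead. Actually it would be running already, driven by an activator left from the line's immortalization. A flat comparison can mean that the starting material had the condition all along.

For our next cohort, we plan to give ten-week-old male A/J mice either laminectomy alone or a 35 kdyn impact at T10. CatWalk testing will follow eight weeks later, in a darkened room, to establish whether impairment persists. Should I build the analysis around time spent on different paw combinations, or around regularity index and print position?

My shams are the equivalent of those undosed cells, and disordered stepping is their resident activity. Even intact A/J mice have regularity of roughly 50% and abnormal print positions. Mild injury adds little to either, probably because of that baseline. I would read the flat comparison as recovery, although this strain recovers poorly in the open field.

I'll take the paw combinations, since that is where lasting injury shows in A/J. Girdle support, the percentage of time on forepaws alone or hindpaws alone, comes first, and four-paw support second. A pilot with our own sham and injured mice should confirm that ranking. I'll average at least three clean crossings, assume no direction of change, and check that any difference survives adjustment for speed.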